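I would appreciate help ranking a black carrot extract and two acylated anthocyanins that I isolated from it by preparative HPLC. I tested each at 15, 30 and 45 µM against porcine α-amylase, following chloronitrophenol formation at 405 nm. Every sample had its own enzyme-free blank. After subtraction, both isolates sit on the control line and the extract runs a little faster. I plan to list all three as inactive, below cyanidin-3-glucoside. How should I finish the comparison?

Hold that ranking until you have measured rates by heat. Black carrot material, including HPLC isolates, can exaggerate the 405 nm signal enough to cancel modest inhibition, and your faster extract is a warning. Co-purified compounds may intensify the product's color, which your product-free blanks would miss, although that explanation is unproven.

1. Equilibrate 1 mM substrate at 37 °C in an isothermal titration calorimeter, with or without 100 µM anthocyanin.
2. Inject amylase once, to about 5 nM, and record baseline-corrected power P until it returns to baseline.
3. Integrate for cumulative heat Q and total heat Qtot, which should resemble the control's total.
4. Plot v = S0 × P/Qtot against S = S0 × (1 − Q/Qtot), where S0 is the starting substrate concentration. Inhibitors lower this curve.
5. Repeat at 30 µM to separate interference from a dose effect. If inhibition there appears only by heat, use the calorimetric ranking.

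Laboratories disagree about black carrot's potency, so confirm your pigment concentrations and include cyanidin-3-glucoside under identical conditions.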